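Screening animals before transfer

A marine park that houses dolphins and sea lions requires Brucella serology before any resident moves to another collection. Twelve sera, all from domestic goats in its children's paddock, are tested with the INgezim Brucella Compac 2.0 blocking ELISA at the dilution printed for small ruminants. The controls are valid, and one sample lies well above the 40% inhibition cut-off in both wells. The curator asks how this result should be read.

The kit's printed dilutions become doubtful when it is used outside its validated species. Dolphin serum at those concentrations can inhibit the reaction without Brucella exposure, which is why it is provisionally tested at 1:20. Goats, however, are among the animals for which the assay was designed, so the ordinary reading stands. The sample is reported as seropositive, and the transfer waits for routine confirmatory testing. There is no reason to establish a new dilution, and diluting further could push a real antibody response below the cut-off.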